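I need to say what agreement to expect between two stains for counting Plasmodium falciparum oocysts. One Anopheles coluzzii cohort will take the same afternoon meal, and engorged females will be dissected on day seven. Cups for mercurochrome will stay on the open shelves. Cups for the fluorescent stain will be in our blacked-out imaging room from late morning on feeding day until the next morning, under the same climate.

Comparing methods on separate samples assumes that the samples contain the same amount. If they were kept differently while that amount was being established, a real difference will look like a difference in detection, however alike their starting material.

My fluorescence group spends the hours around its meal in darkness. I expect it to give higher counts even if the stains are equally good, and I could wrongly call the new stain more sensitive.

Darkness over that period raises true oocyst prevalence and intensity in this species. The cause is unknown, and a shared feeding hour and full abdomens won't reliably cancel it. I'll keep all cups together under one lighting schedule before, during and after the feed, and assign mosquitoes from each cup to the two stains at random on dissection day.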